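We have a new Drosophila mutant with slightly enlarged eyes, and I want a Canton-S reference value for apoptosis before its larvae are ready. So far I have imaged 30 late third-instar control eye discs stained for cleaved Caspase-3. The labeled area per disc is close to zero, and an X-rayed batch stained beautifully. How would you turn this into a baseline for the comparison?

Hold off on adopting that value. Caspase-3 can show radiation-induced death clearly while missing everyday apoptosis. If your mutant loses fewer cells than normal, both genotypes could look equally blank.

1. Most importantly, try anti-cleaved Dcp-1 (Cell Signaling, Asp216) on untreated Canton-S discs, beginning at 1:200. Repeat Caspase-3 on separate siblings, because the antibodies share a rabbit host.
2. Counterstain with phalloidin and acquire confocal stacks. Dcp-1 may pick out a band of progenitors directly in front of the furrow. Not every lab sees this, and the cause is unresolved, so find out what your controls show.
3. Trace the eye field anterior to the furrow on maximum projections. Your index is its Dcp-1-positive pixel count divided by its total pixel count. Use the same settings and threshold for both genotypes.
4. If there is signal, verify that combined *reaper*, *hid* and *grim* knockdown in progenitors almost eliminates it.

An absent band means neither that you botched the stain nor that no cells die. In that event, report little detection with either antibody, and leave reduced death open as an explanation for the larger eyes.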